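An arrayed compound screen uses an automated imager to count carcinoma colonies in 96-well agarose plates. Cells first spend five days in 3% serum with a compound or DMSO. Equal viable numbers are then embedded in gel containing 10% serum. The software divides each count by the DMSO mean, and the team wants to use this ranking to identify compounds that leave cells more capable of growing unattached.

Expected counts equal viable cells plated times efficiency, E. Because preculture serum can affect E even in full-serum gel, write E(DMSO, 3%) = s × E(DMSO, 10%). A compound that merely preserves normal efficiency then scores 1/s, which becomes enormous as s approaches zero. The ranking cannot distinguish preservation from gain.

Therefore, include DMSO wells precultured at each serum level to measure s. Suppression is sparsely documented, so s may be one in your line. Report compound minus DMSO efficiency at matched serum, and claim a broader gain only if hits also raise efficiency after 10% preculture.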